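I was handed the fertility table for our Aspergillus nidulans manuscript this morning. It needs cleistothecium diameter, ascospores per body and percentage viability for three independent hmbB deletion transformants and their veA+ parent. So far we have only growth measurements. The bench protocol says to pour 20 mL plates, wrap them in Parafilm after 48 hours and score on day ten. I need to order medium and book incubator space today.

That protocol would probably make all three look sterile while the parent looked fine. Simply dropping the Parafilm won't do, because hmbB mutants also fruit badly on unsealed plates of ordinary depth. They seem to need aeration between those extremes.

I'll therefore order enough complete medium for 40–45 mL per 9 cm dish and leave those dishes lidded but unwrapped, in the dark at 37 °C. That volume rests on little evidence, so I'll check it against wrapped and ordinary unwrapped plates.

Central inoculation will leave free colony edges, which is where I should find the few full-sized bodies. I'll tally large and miniature classes separately, then clean, measure and crush at least ten individually for spore counts.

Ten days is too short. I'll book six weeks, watch for drying and take separate plates at weeks two, four and six. Yield should climb as viability dwindles, making week four my main comparison. Viability is 100 × colonies / ascospores plated, and I'll need at least 100,000 mutant spores. The table must state volume, closure, age and position.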